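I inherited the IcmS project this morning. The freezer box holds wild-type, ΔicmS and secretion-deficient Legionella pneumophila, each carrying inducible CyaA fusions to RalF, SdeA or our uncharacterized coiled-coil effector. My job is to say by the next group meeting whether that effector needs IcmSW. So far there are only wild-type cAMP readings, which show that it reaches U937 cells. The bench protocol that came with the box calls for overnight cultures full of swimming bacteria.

I should harvest in late exponential phase, after about 2.5 hours of IPTG begun in early exponential phase. My first instinct was simply to grow both strains equally long, but that would not be a fair comparison. Only the mutant destroys DotL on reaching stationary phase, so I would be measuring a missing coupling protein on top of a missing adaptor. Equal fusion bands would not warn me.

Will bacteria that are not yet swimming export anything? They should, because the machinery is already working and I control when the fusion is made.

My first task is therefore a growth curve with hourly DotL blots, loaded by cell amount. I cannot borrow a density from someone else's spectrophotometer. I will pick a point before the mutant's band fades and count backward to schedule induction, remembering that 2.5 hours is not a proven optimum.

On assay day I will spin matched numbers of washed bacteria onto differentiated U937 cells for a one-hour infection. I want mutant cAMP over wild-type cAMP, each minus the secretion-deficient background. RalF ought to land around one, with SdeA much lower. If RalF sags despite equal expression, I will move the harvest forward before believing anything about our effector.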